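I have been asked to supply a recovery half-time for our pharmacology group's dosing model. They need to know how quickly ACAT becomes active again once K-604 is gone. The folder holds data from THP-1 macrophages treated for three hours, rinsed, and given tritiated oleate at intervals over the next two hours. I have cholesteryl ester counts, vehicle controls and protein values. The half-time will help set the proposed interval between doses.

Ordinarily I would fit ester counts against time, but that would make recovery look too fast. Cholesterol collects beside blocked ACAT, so the first enzyme freed has extra substrate, and labeling can climb past vehicle. Dividing by protein leaves that bias in the dosing model.

I need a new time course with cholesterol held in excess:

1. I'll harvest treated and vehicle triplicates before and after rinsing, in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors.
2. I'll chill 10 µL for five minutes with 100 µL mixed micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate).
3. I'll add about 10 nmol albumin-bound radiolabeled oleoyl-CoA, shake for ten minutes at 37°C, extract, and count cholesteryl ester after TLC.

K-604 inhibition survives the detergent and dilution, which my unrinsed wells should confirm. I'll express blank-subtracted counts per milligram as a percentage of time-matched vehicle. The modelers get the time at which half the lost activity has returned.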